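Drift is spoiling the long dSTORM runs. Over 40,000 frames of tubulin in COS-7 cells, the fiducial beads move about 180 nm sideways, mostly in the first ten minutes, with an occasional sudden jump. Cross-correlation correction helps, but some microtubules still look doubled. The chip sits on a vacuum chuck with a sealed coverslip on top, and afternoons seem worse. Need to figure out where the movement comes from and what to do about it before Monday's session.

My best bet is thermal settling, with chip slips causing the jumps.

1. I'll warm up the system for an hour, then let the mounted chip settle for 20 minutes with light coupled into a spare waveguide. I'll shield it from draughts and log afternoon temperatures.
2. I'll clean the chuck and chip underside, secure the tubing and watch vacuum pressure for dips matching the jumps.
3. I'll let the sealant cure fully and check for leaks.

Before Monday, I'll track beads for 30 minutes, fresh and after settling. Fading drift suggests warm-up, shared jumps suggest the mount, and independent movement means loose beads.

Cross-correlation bins blur jumps, so I'll correct frame by frame using at least three beads. If doubling persists, I'll split at each jump and register the segments separately.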